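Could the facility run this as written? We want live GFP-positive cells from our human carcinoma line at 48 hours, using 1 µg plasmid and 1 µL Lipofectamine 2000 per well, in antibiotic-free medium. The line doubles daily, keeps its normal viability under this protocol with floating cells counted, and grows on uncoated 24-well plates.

People usually ask about antibiotics during transfection, but you have left them out. We also consider whether introducing foreign material will provoke cells into a reaction that cuts the harvest. In sensitive lines, lipofection activates caspases and kills many cells by apoptosis. There, adding the inhibitor Q-VD-OPh shortly beforehand and leaving it in can rescue both survival and expression.

Such a rescue depends on there being appreciable death to prevent. Your line stays viable under these very conditions, and because that includes floating cells, a healthy-looking monolayer isn't hiding casualties. We will use your protocol as written, with no inhibitor, and collect the cells at 48 hours.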